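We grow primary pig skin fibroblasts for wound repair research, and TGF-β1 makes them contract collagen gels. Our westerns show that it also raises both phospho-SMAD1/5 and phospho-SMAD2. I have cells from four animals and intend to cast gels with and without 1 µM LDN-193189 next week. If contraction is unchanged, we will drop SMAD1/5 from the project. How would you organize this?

Don't drop SMAD1/5 on that evidence. LDN-193189 can silence BMP signaling yet leave part of the TGF-β-induced phosphorylation, which might sustain contraction. Establish a full block before casting gels.

First, find when phospho-SMAD1/5 peaks, starting around one hour. At that time point, test TGF-β with 1 µM LDN-193189 plus an SB-431542 series that includes 0.125 and 0.25 µM. Light TGFBR1 inhibition should remove the remainder before it greatly affects SMAD2. Those amounts come from mammary lines, so pig fibroblasts may differ.

Include unstimulated cells, TGF-β with vehicle, each compound alone, and 10 µM SB-431542, which blocks both arms. Test BMP4 with and without LDN-193189 too.

Next, subtract the unstimulated value from every normalized band and divide by the similarly corrected TGF-β value. Keep the weakest mixture that eliminates induced phospho-SMAD1/5 while retaining nearly all phospho-SMAD2. It should suppress ID1 and ID3 induction and spare JUNB.

Finally, run your gels with that mixture beside the single compounds. If feasible, back up the decision with a SMAD1 and SMAD5 double deletion.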